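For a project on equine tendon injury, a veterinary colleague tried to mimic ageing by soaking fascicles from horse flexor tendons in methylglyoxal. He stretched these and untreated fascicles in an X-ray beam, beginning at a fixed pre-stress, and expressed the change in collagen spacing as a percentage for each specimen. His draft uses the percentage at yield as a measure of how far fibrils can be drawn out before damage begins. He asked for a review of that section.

The scattering peaks arise from collagen's axial repeat, D, and each percentage measures its increase from that specimen's starting value, D₀. Methylglyoxal can shorten D₀, so a treated fibril may record more strain just by returning to the length at which a control began. In rat tendon, high doses can remove 1–2 nm, much of the normal extension to yield. The evidence is limited and may not transfer to horses.

He should therefore compare his own starting periods first, retaining the draft if their difference is negligible beside control extension. Otherwise, he should replot stress against absolute D and compare periods at the 0.2% offset tissue yield point, checking the peaks for splitting. Writing Δextension = ΔD_yield − ΔD₀, for treated minus untreated, shows how much comes from each end. Each term needs a confidence interval, with batch accounted for.

The section should then lead with yield period and stiffness, the maximum slope of smoothed fibril stress against D in MPa/nm. The percentages can follow, described as extension from the mounted state.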